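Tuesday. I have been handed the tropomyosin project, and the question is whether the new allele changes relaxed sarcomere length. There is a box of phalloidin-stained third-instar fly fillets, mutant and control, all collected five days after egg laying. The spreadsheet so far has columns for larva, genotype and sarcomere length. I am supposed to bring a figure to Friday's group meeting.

Equal age doesn't guarantee equal size, though. If these mutants grow slowly, their sarcomeres could be shorter for that reason alone. I need another column: attachment-to-attachment length, always from VL3. Since findings vary between labs, I'll first see whether sarcomere length follows it within each genotype. Then I'll commit to a shared window, perhaps 400–500 µm, and compare larval averages using only those fibres. I must also ask whether the controls were TM6B siblings, because Tubby shortens sarcomeres, and whether the mutants crawled normally, because contracting less can lengthen them.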